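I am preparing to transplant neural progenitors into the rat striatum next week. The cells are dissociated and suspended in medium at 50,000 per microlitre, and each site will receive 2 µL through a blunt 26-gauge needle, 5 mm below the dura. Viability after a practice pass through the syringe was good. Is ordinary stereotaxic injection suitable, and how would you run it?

Yes, use the ordinary open needle. Tissue entering the bore during descent matters when it can crush a soft, preorganised graft, such as a column of aligned axons, and that calls for a breakaway sheath. Your cells are in suspension and have no architecture to lose, so a sheath would only enlarge the wound.

Resuspend gently just before loading, open the dura, and lower slowly. Inject at about 0.5 µL per minute, wait around five minutes to limit reflux, and withdraw gradually. Check the viability of leftover cells afterward.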